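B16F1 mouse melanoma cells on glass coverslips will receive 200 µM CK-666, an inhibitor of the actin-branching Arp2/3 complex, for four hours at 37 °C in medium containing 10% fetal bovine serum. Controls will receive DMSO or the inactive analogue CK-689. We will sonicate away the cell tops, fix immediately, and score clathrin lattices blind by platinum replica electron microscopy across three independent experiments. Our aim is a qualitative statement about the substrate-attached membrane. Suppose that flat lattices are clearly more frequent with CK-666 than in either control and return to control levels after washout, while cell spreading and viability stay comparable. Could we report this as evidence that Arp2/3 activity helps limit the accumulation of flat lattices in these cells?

At 200 µM, the first concern is that CK-666 might increase flat lattices through something other than Arp2/3. Solvent effects would also appear with DMSO, and general effects of a similar small molecule should appear with CK-689. Sick cells might stall endocytosis, but comparable viability and recovery after washout argue against that. An off-target action unique to CK-666 remains conceivable, as with any inhibitor, though nothing here points to one.

Cell shape could also matter, because Arp2/3 builds lamellipodia and flat lattices are associated with adhesion. If cells retracted, the same lattices could crowd into a smaller footprint and look more frequent. With spreading unchanged, however, there is no such loss of area to explain the increase.

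Then there is the sonication. A thinner actin cortex might expose lattices that were previously covered, or change which membranes stay on the glass. But unroofing removes much of the overlying material, and the clathrin honeycomb is usually recognizable between the remaining filaments. To create a clear difference, actin would have to conceal many whole lattices in controls, or sonication would have to selectively strip away some of their most firmly attached membrane. Neither seems likely. Immediate fixation leaves little time for rearrangement, and blind scoring across three experiments guards against observer bias and one odd preparation.

Serum could bind some of the drug, and four hours could allow some compensation, but both would tend to shrink the effect, so they would not undermine a positive result. That interval also allows indirect effects through membrane tension or receptor traffic. Those would still lie downstream of Arp2/3, and your wording does not claim a direct action or distinguish slower removal from faster formation.

Yes, I am fairly confident that this result would support your statement. Go ahead as planned, and if the outcome is as you describe, report it as evidence that Arp2/3 activity helps limit the accumulation of flat lattices on the substrate-attached membrane of these cells.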